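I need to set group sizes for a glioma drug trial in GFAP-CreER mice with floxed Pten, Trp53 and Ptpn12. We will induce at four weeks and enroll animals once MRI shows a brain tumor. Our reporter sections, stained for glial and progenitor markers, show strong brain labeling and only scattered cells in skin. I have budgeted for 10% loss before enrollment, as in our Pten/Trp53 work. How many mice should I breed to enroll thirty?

Hold off on that 10%. GFAP-CreER can hit rare skin endothelial cells, which form no lesions without Pten and Trp53 but give angiosarcoma in nearly all mice also lacking Ptpn12. Euthanasia could precede glioma.

Lines may differ, and glial stains cannot settle this. Restain skin for CD31, find the vessels, and score thousands of lining cells for reporter. Then age a small triple-mutant pilot, watching for dark skin lesions. Divide thirty by the fraction reaching enrollment to get the number to induce. If few qualify, consider brain-restricted induction.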